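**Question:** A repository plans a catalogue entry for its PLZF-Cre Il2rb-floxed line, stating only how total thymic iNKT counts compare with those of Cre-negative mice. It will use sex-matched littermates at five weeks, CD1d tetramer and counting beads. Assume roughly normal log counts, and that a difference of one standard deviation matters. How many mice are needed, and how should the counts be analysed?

**Model answer:** Age strongly affects iNKT counts, but all these animals are five weeks old. More interesting is the pooling of cells that an intervention may have reached unevenly, since spared cells can conceal a requirement. PLZF-Cre removes Il2rb late and incompletely and leaves residual protein, probably explaining why this cross lacks the germline defect.

That misleads only someone who infers what the gene does. The catalogue reports how many cells these mice have, and escapers rightly belong in that total. An ordinary power calculation therefore applies. Use about 17 mice per group for 80% power at a two-sided 5% level, compare log counts with the mouse as the unit, and report the ratio with its confidence interval.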